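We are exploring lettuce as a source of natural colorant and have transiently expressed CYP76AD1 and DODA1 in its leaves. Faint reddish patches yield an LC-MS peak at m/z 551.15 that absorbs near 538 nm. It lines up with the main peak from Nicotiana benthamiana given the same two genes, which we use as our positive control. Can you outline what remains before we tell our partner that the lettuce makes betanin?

Your positive control probably contains mainly gomphrenin I, so matching it is no evidence for betanin. When N. benthamiana must supply the sugar step, an unidentified enzyme apparently glucosylates betanidin at position 6 instead of 5. The resulting isomer has betanin's mass and nearly the same absorbance. That assignment has limited support and cannot simply be extended to lettuce, so test both species.

Obtain betanin and gomphrenin I standards, isolating the latter from Gomphrena globosa flowers if necessary. Use beetroot extract to locate isobetanin as well. Establish their separation on C18, trying 2–22% acetonitrile over 20 minutes with 0.1% aqueous formic acid, and run both leaf extracts in that sequence alongside uninfiltrated tissue.

Compare retention times, then add each standard to its own portion of each extract. A true match grows as a single peak, while a mismatch adds a shoulder or second peak.

If your partner specifically needs betanin, coexpress a betanidin or cyclo-DOPA 5-O-glucosyltransferase and verify the product again. Add that gene to your positive control too.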